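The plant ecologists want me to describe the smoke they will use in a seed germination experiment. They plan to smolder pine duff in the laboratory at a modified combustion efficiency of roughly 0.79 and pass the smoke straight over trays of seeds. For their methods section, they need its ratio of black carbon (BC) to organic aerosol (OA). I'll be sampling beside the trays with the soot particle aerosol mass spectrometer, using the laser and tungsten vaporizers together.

I should build BC from C₁⁺ through C₄⁺ only, taking m/z 12, 24, 36 and 48 from the laser-on data. My instinct would be to include every cluster and assume the heavy ones add little. In fresh smoldering duff smoke, however, those from C₅⁺ up carry some 90% of the apparent BC. Including them would make the seeds' exposure look sootier than thermal-optical analysis would, while leaving them out brings the two ratios together.

I'll put a filter sampler beside the trays to verify our setup. After NIOSH-870 analysis and an adsorbed vapor correction, I'll treat elemental carbon as BC and multiply organic carbon by 1.8 for OA. Then I'll hold both cluster sums up against that ratio.

The ecologists may also ask for a BC concentration, but whether the shortened sum gets absolute mass right is an open question. I'll send them the C₁⁺–C₄⁺ ratio, reverting to the complete sum only if it already fits the filters, or to the filter ratio if neither fits.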